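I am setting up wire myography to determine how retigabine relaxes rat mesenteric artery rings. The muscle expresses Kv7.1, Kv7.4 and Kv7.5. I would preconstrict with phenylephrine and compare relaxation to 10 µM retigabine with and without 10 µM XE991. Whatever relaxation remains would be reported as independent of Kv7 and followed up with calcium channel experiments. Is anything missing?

Subtracting the blocker-sensitive response is the conventional design, but it assumes a complete block that tension cannot verify. At your concentrations, cloned Kv7.4 is largely inhibited and scarcely revives, whereas cloned Kv7.3/Kv7.5 is only about halved and then overshoots its control current with retigabine. Neither tells you how native arterial channels, including Kv7.4/Kv7.5, will behave, and results are mixed across laboratories.

Isolate myocytes from the same branch order as your rings, and clamp a few near the voltage of the constricted muscle. Measure Kv7 current in vehicle (Iv), after inhibition by 10 µM XE991 has plateaued (Ix), and with 10 µM retigabine also present (Ir). Ix/Iv gives the unblocked fraction. You can express recovery as (Ir − Ix)/(Iv − Ix), with one meaning full restoration. Run the rings with matching exposures.

Should the current return, whether or not Kv7.5's modest XE991 sensitivity is responsible, do not report the remaining relaxation as independent of Kv7. Go on to the calcium channel experiments if the rings relax while the current remains almost entirely suppressed.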